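Does keeping up a treatment keep up its effect? Young female fruit flies held in cold, short days make some yolk at first, have almost none around three weeks, and then produce it again without being warmed. Their dormancy probably weakens. In general, constant conditions need not produce a constant response, so sampling time helps decide the answer.

Consider a worked case.

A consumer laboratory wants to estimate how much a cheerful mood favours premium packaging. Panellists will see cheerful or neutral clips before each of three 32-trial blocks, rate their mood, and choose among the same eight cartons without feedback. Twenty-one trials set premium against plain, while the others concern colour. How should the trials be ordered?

This plan also maintains a treatment over a period in which responsiveness may decline. The clips stand where the cold did, and carton preference where yolk suppression did. Late trials could therefore make premium packaging seem less sensitive to mood than it is. The match stops at timing, however: arrest in flies takes weeks to peak, whereas the influence of mood clips is strongest in the opening block.

For unknown reasons, further clips can sustain differences in reported mood while differences in choice shrink. Seven premium trials per block may lose a third to a half of the effect. Put all 21 after the first clip, with only necessary fillers, base the estimate on that block, and leave the colour questions until later.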